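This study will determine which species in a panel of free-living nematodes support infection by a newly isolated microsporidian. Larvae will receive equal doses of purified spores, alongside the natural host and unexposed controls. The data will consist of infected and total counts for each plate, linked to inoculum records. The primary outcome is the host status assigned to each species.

Spores kept at −80°C can stop infecting marginal hosts yet still infect a permissive control. Negative classifications will therefore require never-frozen spores plated on purification day, whatever the control shows. Frozen-stock positives will stand, while frozen-stock negatives will be repeated fresh. Species positive only on repetition will be classed as weakly susceptible. Otherwise, we will report no infection detected among n animals, with an inoculum-specific 95% upper bound of about 3/n. Because the storage effect is poorly documented, we will also assay one preparation before and after storage on our least susceptible host.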